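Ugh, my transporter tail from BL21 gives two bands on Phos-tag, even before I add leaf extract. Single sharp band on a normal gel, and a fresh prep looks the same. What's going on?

Your tail is probably already carrying phosphate. E. coli can phosphorylate a recombinant protein even if it has no kinase domain, though how often is unclear. With an N-terminal His tag, the other strong candidate is phosphogluconoylation. BL21 accumulates 6-phosphogluconolactone, which reacts with the N-terminal amino group. The adduct is too small to see on a normal gel but carries a phosphate that Phos-tag can retard. A gel artefact from EDTA, phosphate or high salt in the sample is also possible.

Desalt some protein and run it with and without lambda or alkaline phosphatase, alongside a tag-cleaved sample if you have a protease site. If cleavage leaves a single tail band, the modification is on the tag. If only phosphatase collapses the doublet, suspect phosphate on the tail itself, and if desalting alone does it, it was the buffer. Intact mass is the fallback: phosphogluconoylation adds 258 Da, often with a 178 Da companion, while phosphorylation adds 80 Da.

Phosphate on the tail may occupy the sites you want to test, so dephosphorylate the prep on the resin with a phosphatase that lacks your tag. Wash thoroughly before eluting, so no phosphatase reaches your assay, and recheck on Phos-tag, as removal can be incomplete. For a tag adduct, cleave the tag, move it to the C terminus, or express in a K-12 strain such as HMS174(DE3).

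Meanwhile, you can still test the leaf extract. Use one batch, with a no-extract lane and a reaction stopped at time zero. Score the increase in slow/(slow + fast) over time zero, since new phosphorylation may simply strengthen the existing band.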